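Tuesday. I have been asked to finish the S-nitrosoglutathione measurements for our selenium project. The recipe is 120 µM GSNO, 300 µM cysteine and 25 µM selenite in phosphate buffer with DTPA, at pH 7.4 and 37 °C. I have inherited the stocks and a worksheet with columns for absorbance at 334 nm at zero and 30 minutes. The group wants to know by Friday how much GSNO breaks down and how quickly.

What will be absorbing at 30 minutes? Probably not GSNO. With this much cysteine and selenite, I expect it to be gone in around five minutes. Secondary products then build a broad absorbance that levels off, which I could easily mistake for a stalled reaction. They might be colloidal selenium, though that is unconfirmed. I only start with about 0.11 in a 1 cm cuvette, so a few hundredths would badly distort my answer, even after taking off A500. The worksheet will not do. I need to see the bottom of the curve.

1. I will record GSNO by itself, add selenite, add cysteine last, and scan 250–600 nm twice a minute for half an hour.
2. I will plot A = A334 − A500 and mark the minimum. Beside it I will plot raw A480, where a climb means products are appearing.
3. My estimate of extent will be (A_start − A_min)/A_start, quoted with its time. If the curve turns upward, I must write "at least", because the two phases may overlap. The spectra will tell me whether the 334 nm band has actually gone.
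4. For speed, I will fit A(t) = c + a·exp(−bt) to the fall alone and convert b to a half-time with ln(2)/b.
5. I will add runs at 0.5, 1.5 and 3 µM selenite. These should be slower but show the extent more clearly. Several may reach completion, so I will compare them by half-time.

I also need controls. Leaving out selenite should give only minor loss with DTPA present. Leaving out GSNO will expose product absorbance, although I cannot assume the same products form in both mixtures, so I will not subtract it.

Finally, I will confirm release by Griess assay. Nitrite recovery can stop near 70%, so I should not read a shortfall as proof of surviving GSNO.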